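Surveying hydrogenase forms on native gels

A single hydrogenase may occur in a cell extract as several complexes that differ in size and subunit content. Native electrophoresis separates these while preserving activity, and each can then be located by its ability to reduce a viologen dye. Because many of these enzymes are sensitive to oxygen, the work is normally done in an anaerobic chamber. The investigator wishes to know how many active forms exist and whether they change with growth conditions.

Staining in the chamber's own atmosphere is customary, but it can conceal even a major complex. A few percent hydrogen provides roughly thirtyfold less dissolved substrate than the pure gas, and forms tolerate this shortage unequally. For an inventory, seal the gel in anoxic buffer with 1 mM benzyl viologen, flush with 100% H2 at a vented station, and maintain that atmosphere until no new bands appear. Use chamber gas only for a matched comparison. The evidence comes from one enzyme, so this comparison also tests the effect in yours.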